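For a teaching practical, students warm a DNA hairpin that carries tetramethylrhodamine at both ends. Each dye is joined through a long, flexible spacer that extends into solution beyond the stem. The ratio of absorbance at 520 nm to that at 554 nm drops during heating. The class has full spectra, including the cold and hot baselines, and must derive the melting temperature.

Read the drop as the ends parting. Rhodamine stacking can run opposite to proximity when short tethers in a rigid assembly prevent alignment until it loosens, which calls for homo-FRET anisotropy. These long spacers already allow alignment in the folded hairpin, so melting simply makes pairing rarer.

With unfolded fraction u, absorbance at 520 nm is the weighted sum A = (1 − u)F + uU, where F and U are the folded and unfolded baselines extrapolated to that temperature. Hence u = (F − A)/(F − U), and the labeled hairpin's melting temperature is where u reaches 0.5.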